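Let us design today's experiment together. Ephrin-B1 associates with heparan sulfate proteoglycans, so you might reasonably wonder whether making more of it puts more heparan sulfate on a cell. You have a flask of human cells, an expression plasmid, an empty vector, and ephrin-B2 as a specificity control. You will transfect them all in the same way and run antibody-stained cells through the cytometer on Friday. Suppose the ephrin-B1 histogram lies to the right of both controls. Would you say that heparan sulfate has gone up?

Before you answer, ask what carried the DNA into the cells. In many laboratories it is polyethylenimine, or PEI, and PEI transfection lowers surface heparan sulfate staining in human HEK293T cells. Against that reduced background, ephrin-B1 gives more signal than mock or ephrin-B2. So your histograms can separate because the controls have moved left.

You will object that every well got the same reagent. It did, but think about a protein whose only effect is to counteract that reagent. It beats every matched control you can devise, and it never has to exceed an ordinary cell.

Why does the staining fall? PEI is positively charged and binds the negatively charged chains. The likely explanation is that it sends the proteoglycans into the cell by endocytosis. The alternative is that it stays on the chains and masks them. Your antibody tells you only what it can reach, so do not turn its signal into a claim about turnover. Happily, changing the reagent deals with both explanations.

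Here, then, is the part to write down. Do the test and mock transfections with Lipofectamine, and keep some cells untreated. You get similar ephrin-B1 expression, and you will measure it in separate samples. Suspend the cells in PBS with 1% BSA. Give them the antibody 10E4 at 10 micrograms per milliliter for 30 minutes at 4 degrees Celsius, wash, and follow with FITC anti-mouse IgM. Include tubes with secondary alone, and collect at least 20,000 viable cells from every sample.

What should you expect? Going by observations at the bench, mock will sit with the untreated cells, and so will ephrin-B1. At similar expression, a gain seen with PEI and lost with Lipofectamine depends on the reagent. So set up Friday's cells with Lipofectamine, and say that ephrin-B1 raises surface heparan sulfate only if it beats mock there.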